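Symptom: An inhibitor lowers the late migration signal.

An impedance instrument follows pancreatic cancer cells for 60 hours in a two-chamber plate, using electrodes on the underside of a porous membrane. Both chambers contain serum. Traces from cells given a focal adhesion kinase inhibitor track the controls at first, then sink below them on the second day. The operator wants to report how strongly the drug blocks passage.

The usual approach treats impedance as a tally of crossing, but the electrodes sense only attached cells. A cell that passes through and drops off vanishes from the trace. Long runs, serum above the membrane and weakened adhesion all favor this loss.

To resolve it, count both destinations. If the plate's floor is inaccessible, repeat in removable inserts with the same serum conditions, harvesting at several times. Stain and count the underside. Spin down the lower medium and count live cells. Then fix the floor in 70% ethanol, rinse gently twice with PBS, and score about eight random fields at 100×.

For each surface, total cells equal mean cells per field × surface area ÷ field area. Call the underside total U and the floor plus floating total D, then compare U + D between groups. Never add cell counts to impedance units.

Lower U with a steady sum suggests poorer anchoring with crossing intact. Before interpreting a changed sum, check viability and repeat with division blocked by nonlethal mitomycin C.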